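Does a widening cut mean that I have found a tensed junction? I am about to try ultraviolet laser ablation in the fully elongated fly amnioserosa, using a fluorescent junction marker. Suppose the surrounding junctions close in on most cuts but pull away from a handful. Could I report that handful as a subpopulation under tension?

Label the nuclei as well as the junctions, and check each outward case for a nuclear hit before interpreting it. In this tissue, surrounding junctions usually move inward, and the occasional outward response goes with cutting the nucleus below. The evidence is a correlation rather than a controlled comparison, but a cut through both structures is not a clean test of the junction. Many nuclei reach beneath neighbouring cells, where your junction marker cannot reveal them. Take two-colour z-stacks before and after cutting, and remove every nuclear hit from your proposed tensed subpopulation.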